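A neuroscientist might assume that a labelling mixture that works in the hippocampus will work in the cerebellum. The mixture contains a dilute driver vector that switches on a fluorescent one. Yet cerebellar Purkinje cells can take it up and stay dark, probably because they need far more driver to trip the switch.

Likewise, a brief, low dose of biotin lets the enzyme UltraID tag neighbouring proteins in cell lines, but can give nothing detectable in primary T cells, possibly because their own enzymes compete for it. In both cases, conditions suited to an easy target make a harder one look negative.

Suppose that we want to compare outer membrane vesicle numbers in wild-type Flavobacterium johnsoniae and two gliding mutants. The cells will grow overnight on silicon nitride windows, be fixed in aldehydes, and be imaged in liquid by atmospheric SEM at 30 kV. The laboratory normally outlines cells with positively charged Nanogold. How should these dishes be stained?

The obvious stain has proved itself only on something much larger than our target, and a treatment sufficient for strong signals can leave weak ones at background. Cells correspond to the hippocampus or the cell line, and vesicles to the difficult targets. Enhanced gold shows cells and filaments but leaves vesicles indistinct, probably because each carries too little metal. All three strains could appear to release almost none.

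The other cases are remedied with more of the same reagent. Here, what is known to work is a counterstain for the membrane itself. Apply 6 µM Nanogold for 20 minutes, enhance for 10, and wash in cacodylate with calcium. In a fume hood, with water washes between reagents, apply 2% osmium tetroxide with 1.5% potassium ferricyanide for 20 minutes, 1% thiocarbohydrazide for 20, and 2% osmium for 30. Finish with 2% uranyl acetate overnight at 4 °C and 0.4% lead citrate for two minutes.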